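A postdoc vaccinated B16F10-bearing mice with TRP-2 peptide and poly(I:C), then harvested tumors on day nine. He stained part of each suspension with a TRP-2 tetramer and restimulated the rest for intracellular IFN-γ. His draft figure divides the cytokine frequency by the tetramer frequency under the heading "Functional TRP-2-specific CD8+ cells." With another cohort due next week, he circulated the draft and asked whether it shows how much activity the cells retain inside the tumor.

The quotient should come out of the figure, because it assumes that tetramer finds every cell able to respond. TRP-2 is a self antigen, and freshly primed cells in the tumor may have receptors too sparse or too weakly binding to hold tetramer. Hours of abundant peptide can still draw a little IFN-γ from them. Detection can thus fail more often than cytokine production does, making impaired cells look fully functional.

The next cohort should be handled as follows.

1. Collect blood, perfuse, and remove the tumor and spleen. Divide each sample between the assays.
2. Use unstimulated cells for tetramer staining. Give the other portion about 1 µg/mL peptide for five hours, with brefeldin A added after hour one. Keep CD3-low and CD8-low events, since responders downregulate both.
3. Subtract each assay's background and plot the frequencies together. Compute relative detection as tetramer-positive percentage divided by IFN-γ-positive percentage. Values under one in tumor and close to one in blood point to local undercounting. The inverse is not a functional fraction.
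4. Titrate peptide in tenfold steps, divide each response by that sample's top-dose response, and verify a plateau. Lower normalized tumor responses at middle doses indicate reduced functional avidity.
5. Within the IFN-γ-positive gate, compare IFN-γ brightness, TNF-α coproduction, and CD107a exposure among tissues. Spleen matters here because blood cells may also be partly impaired.
6. Put some spleen through the tumor digestion to expose processing artifacts, and measure surface receptor levels on unstimulated cells. The gap between assays cannot itself separate low density from low affinity.

His claim about activity should rest on steps 4 and 5. Evidence for the undercount is limited and its mechanism is inferred, so he must estimate the gap in his own mice. High-affinity receptors or prolonged exhaustion could reverse it, and neither assay gives the true total.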